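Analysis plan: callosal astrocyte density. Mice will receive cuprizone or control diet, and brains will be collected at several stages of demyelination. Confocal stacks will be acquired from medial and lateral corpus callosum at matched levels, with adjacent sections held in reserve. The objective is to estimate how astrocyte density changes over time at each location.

Automated S100B counting is the natural first choice because filled somata segment easily. However, its nearly complete labeling of GFAP-positive cells at the demyelinating midline does not extend laterally, where about a third may go undetected.

Coverage will therefore determine the marker. Reserve sections from each diet and stage will receive GFAP, S100B, SOX10 and DAPI. For each location, we will calculate each marker's share of SOX10-negative cells labeled by either, requiring a high, stable share across groups. Because supporting evidence is limited, our defaults, GFAP laterally and S100B medially, remain provisional until then.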